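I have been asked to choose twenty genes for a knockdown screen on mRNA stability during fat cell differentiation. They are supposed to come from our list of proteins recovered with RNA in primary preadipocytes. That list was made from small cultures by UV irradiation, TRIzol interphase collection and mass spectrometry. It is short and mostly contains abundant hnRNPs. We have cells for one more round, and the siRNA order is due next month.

My screen can only test what the capture found, and UV probably left scarcer binders below detection. I should rebuild the list before ordering. I'll treat the remaining cells with 0.1% formaldehyde for 10 minutes at room temperature, quench for 5 minutes in 125 mM glycine, and extract as before. That should yield considerably more protein. Purity has only been spot-checked in HEK293T, so I need a blot showing RNase-dependent SRSF1 without actin or H3. Some candidates may merely associate with binders, and I'll save UV for testing whether the screen's winners touch RNA themselves.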